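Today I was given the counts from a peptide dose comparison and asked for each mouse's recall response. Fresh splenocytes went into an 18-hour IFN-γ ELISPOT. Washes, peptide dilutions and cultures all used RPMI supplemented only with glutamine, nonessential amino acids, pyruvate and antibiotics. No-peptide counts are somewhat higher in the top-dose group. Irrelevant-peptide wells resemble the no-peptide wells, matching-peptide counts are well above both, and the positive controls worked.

Extra background in a single group would make me question a proprietary serum-free medium, since its proteins can stimulate cells primed by one immunization and spare the rest. These cells, however, were handled entirely in base RPMI without added protein, for a period it supports. That source of stimulation is absent, and I have no reason to compare media.

I'll average the replicates, subtract each mouse's no-peptide count from its matching-peptide count, and compare doses as usual. I'll show the backgrounds alongside the net responses so that the top-dose difference remains visible.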